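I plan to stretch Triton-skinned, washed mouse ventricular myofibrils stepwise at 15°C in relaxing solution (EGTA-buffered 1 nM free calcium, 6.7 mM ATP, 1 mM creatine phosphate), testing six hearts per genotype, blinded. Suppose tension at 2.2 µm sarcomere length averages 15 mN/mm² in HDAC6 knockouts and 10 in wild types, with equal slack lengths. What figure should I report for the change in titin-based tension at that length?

Let me think about what carries the load. Isolated, skinned myofibrils have essentially no collagen or microtubule network, so at 2.2 µm their passive tension comes almost entirely from titin. Equal slack lengths mean you are comparing the genotypes at the same extension.

Could lingering cross-bridges supply the extra 5 mN/mm²? That would require appreciable activation or rigor. But 1 nM calcium is roughly a thousandfold below the level for half-activation, and 6.7 mM ATP diffuses across a myofibril within milliseconds, so there will be no depleted core even with modest creatine phosphate. Weakly bound bridges detach too quickly to hold tension at the plateau after a step. They are not a plausible source of a difference this large.

The difference is therefore 15 − 10 = 5 mN/mm², against a baseline of 10. With a confidence interval based on the six hearts per genotype, report that titin-based passive tension at 2.2 µm is 5 mN/mm² higher in the knockouts, a 50% increase.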